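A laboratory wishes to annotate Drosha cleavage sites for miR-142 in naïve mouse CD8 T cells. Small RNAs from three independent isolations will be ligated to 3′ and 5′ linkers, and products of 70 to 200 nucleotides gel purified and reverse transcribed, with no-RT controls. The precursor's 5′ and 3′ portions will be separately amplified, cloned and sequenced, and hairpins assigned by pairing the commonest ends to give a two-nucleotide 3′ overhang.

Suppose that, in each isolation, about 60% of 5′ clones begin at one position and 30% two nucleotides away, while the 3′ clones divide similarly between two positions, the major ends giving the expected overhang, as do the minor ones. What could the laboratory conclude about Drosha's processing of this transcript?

A miR-142 hairpin is cut from its primary transcript by Drosha, exported, and soon consumed by Dicer. While it waits, including during cell isolation, its 3′ end can be trimmed or uridylated. Such changes could mimic a second cleavage site on that arm, but would hardly produce a discrete, matching shift at the 5′ end in every isolation. After denaturing lysis, processing stops. Different waiting times for export or dicing could alter the proportions captured, but would not create new ends.

The hairpin then loses its identity when its two portions are amplified separately, so the assigned partners might never have shared a molecule. For the pairing to be wrong, many precursors would need a major end on one arm and a minor end on the other, leaving blunt ends or four-nucleotide overhangs. Drosha's two catalytic sites are held in a geometry that favours a two-nucleotide overhang, and both the matching frequencies and the matching offsets fit a shift of the whole enzyme. Extensive crossed pairing is therefore unlikely, although full-length precursor reads would be needed to observe linkage directly.

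The laboratory can reasonably conclude that Drosha cleaves pri-miR-142 at two principal alternative positions, two nucleotides apart, and annotate a major and a minor hairpin. This would give miR-142-5p products with different 5′ ends and hence different seeds. The roughly 2:1 ratio describes the recovered precursor pool and only approximates how often Drosha chooses each site.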